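Watch an aptamer, a short nucleic acid designed to bind a drug target, disappear quickly in human serum, and you might declare it too fragile to develop. Yet it could last all day in another serum. Sera differ greatly in the enzymes that destroy nucleic acids, so the verdict partly describes the bottle.

Buyers of fucoidan, a seaweed polysaccharide, face a similar difficulty. Powders sold under that name vary widely, and some contain none that can be detected, while still giving a believable molecular weight. In both cases, a shared name hides differences between sources, and the peculiarities of one purchase pass for a general truth.

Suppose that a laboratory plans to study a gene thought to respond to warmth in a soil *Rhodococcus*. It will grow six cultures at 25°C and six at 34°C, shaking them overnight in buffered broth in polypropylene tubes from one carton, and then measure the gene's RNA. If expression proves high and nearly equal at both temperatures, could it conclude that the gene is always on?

All twelve cultures would depend on one batch of a material, and repetition cannot expose an influence that every repeat shares. The carton, like the single serum or jar of powder, is a sample of one. If its tubes stimulate the cool cultures, a real temperature response could be dismissed.

There is a particular reason to wonder. In the related *Rhodococcus equi*, some plastic tubes raise RNA from the vapA gene about 70-fold over glass at 30°C, a temperature that should keep it low. Even lots of one product differ. Whether the soil species responds this way remains a suspicion.

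Unlike fucoidan, the tubes cannot be cleared by chemical analysis, because nobody knows which property is responsible. The laboratory should grow its cool reference in glass, starters included, with matched warm cultures. Alongside, it should test several tubes from each plastic lot at 25°C, using the same fill and shaking. Lower expression in glass would implicate the vessel, and only lots that agree with glass within replicate variation should be kept.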